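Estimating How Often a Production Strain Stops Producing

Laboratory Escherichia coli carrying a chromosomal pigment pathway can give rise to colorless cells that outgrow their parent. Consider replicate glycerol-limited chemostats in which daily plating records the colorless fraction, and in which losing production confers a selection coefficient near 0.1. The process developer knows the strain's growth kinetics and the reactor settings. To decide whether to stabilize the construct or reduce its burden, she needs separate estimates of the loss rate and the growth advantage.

The choice of population model largely decides whether the loss rate is right. A Wright–Fisher model lacks overlapping generations, substrate-dependent growth and reactor start-up. Under selection this strong, it can reproduce the takeover and the advantage while exaggerating the rate about three- to fivefold, with a credible region that excludes the true value. Matching effective population size does not prevent this, and competition assays test only the advantage.

Begin by representing producers, nonproducers and other beneficial mutants in a reactor model:

gᵢ = rᵢS/(S + k)

dxᵢ/dt = xᵢ(gᵢ − D)

dS/dt = D(S₀ − S) − Σxᵢgᵢ/Y

The symbols denote actual and maximum growth rates (g, r), cell density (x), residual and incoming glycerol (S, S₀), half-saturation constant (k), dilution rate (D) and yield (Y). One generation takes ln(2)/D, and s = ln(2) × (r_nonproducer/r_producer − 1).

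Make the model stochastic by sampling Poisson counts of divisions, washouts and mutations over brief intervals. Run it from inoculation, and align its generation count with the experiment's.

Generate 10,000–100,000 trajectories under broad log-uniform priors and train a neural posterior estimator, ideally a spline flow. Confirm that independent training sets agree. Analyze reactors individually, retaining just the initial takeover when later fluctuations degrade the early fit, and test alternative rates and effects for the competing mutations.

To calibrate the simpler model, fit both models to reactor simulations whose parameters are known and close to the estimates. Note interval coverage and the quotient of inferred and true rates. A model tested solely on its own output will not display this bias.

Quote either the reactor-model rate or the Wright–Fisher rate divided by that quotient. Where neither is obtainable and s is near 0.1, divide the estimate, lower limit and upper limit by four, five and three, respectively, and call the result provisional. These divisors have a slender basis in yeast chemostats and need recalibration elsewhere. Even the reactor-model rate awaits confirmation by direct measurement.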